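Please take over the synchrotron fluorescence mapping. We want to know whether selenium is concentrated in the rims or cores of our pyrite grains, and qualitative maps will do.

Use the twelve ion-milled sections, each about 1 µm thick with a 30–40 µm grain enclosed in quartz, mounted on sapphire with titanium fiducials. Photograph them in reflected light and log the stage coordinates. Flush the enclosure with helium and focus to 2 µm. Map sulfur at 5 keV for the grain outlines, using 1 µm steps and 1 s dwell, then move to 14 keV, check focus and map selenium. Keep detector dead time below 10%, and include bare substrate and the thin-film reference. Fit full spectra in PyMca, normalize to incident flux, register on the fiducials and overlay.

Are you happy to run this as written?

My first question was whether the two maps would sample the same material. Sulfur fluorescence escapes from only a few micrometres of pyrite, as a rough estimate, while selenium fluorescence travels much farther. In a thick specimen, buried pyrite could therefore produce selenium signal beyond the sulfur outline and imitate a rim. Your sections are only about 1 µm thick, so both signals represent the full thickness, and any sideways displacement from an angled beam is smaller than the spot.

The energies also work. The titanium edge lies at about 4.97 keV, so the fiducials should fluoresce in both passes, allowing registration to correct beam movement. At 14 keV you are comfortably above the selenium edge at 12.66 keV. Its main line at 11.22 keV can be separated by full-spectrum fitting from arsenic lines and from iron pile-up near 12.8 keV, especially at low dead time. Quartz and sapphire fluoresce well below sulfur, and any substrate contamination should show in the bare-substrate spectrum.

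Ion milling could leave uneven thickness, and edge pixels will mix pyrite with quartz. Both effects would also appear in sulfur and in the iron signal collected alongside selenium, so they should be recognizable. A 2 µm beam could blur a very thin rim, but readily separates rim from core in grains 30–40 µm across. Pyrite is unlikely to suffer meaningful beam damage under helium. A 50 µm square takes roughly 42 minutes per energy, giving about 17 hours for all twelve before overheads, which is practical. Very low selenium could give weak maps, but that would be evident from the spectra.

Yes, I am happy to run this as written. The thin sections remove the main route to a false rim, and I am fairly confident that the remaining risks are small for a qualitative comparison of rims and cores.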